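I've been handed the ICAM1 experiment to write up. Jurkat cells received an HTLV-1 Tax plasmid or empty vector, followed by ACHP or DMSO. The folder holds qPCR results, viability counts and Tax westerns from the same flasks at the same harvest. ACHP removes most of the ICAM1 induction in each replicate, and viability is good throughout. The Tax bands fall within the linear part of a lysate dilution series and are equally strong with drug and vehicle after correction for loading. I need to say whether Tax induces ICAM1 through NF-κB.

What else could make the induction disappear? In T cells, NF-κB activity can help keep Tax protein stable, so an IKK2 inhibitor may remove the inducer itself, even while Tax mRNA holds steady. A gene driven through some other pathway would then fall too. Labs differ on whether they see this, so the thing to check is Tax protein in the cultures that supplied the RNA.

I already have that measurement. The blots come from the right flasks at the right time, they aren't saturated, and Tax is the same with and without ACHP. A shortage of Tax therefore can't explain this result, and I have no reason to titrate the plasmid to match protein levels.

I'll do the ordinary analysis. I'll normalize ICAM1 to the reference genes, calculate induction over the corresponding empty-vector control, and compare drug with vehicle across biological replicates on the ΔΔCt scale. The western goes beside the qPCR panel. My text will say that ACHP reduced induction at unchanged Tax protein levels, supporting a role for NF-κB downstream of Tax in these cells.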